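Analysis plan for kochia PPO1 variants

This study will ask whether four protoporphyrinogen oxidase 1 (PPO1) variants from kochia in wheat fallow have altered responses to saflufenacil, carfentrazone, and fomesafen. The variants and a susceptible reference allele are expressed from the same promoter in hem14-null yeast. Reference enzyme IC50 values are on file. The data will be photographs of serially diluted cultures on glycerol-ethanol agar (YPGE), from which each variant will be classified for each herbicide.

Yeast growth distinguishes resistant from susceptible PPO only when the herbicide suppresses the susceptible strain. Suppression can demand 200–600 times the enzyme IC50, and lowering pH enhances saflufenacil while diminishing carfentrazone. A uniform, low-dose design could thus make every allele appear resistant. Conditions will be fixed independently for each compound before any variant is scored.

**Materials.** YPGE will be autoclaved, cooled, and then adjusted to pH 3 or pH 6. Herbicides will be added from 100 mM DMSO stocks. Any precipitation will be logged, as will the form of carfentrazone, whether ester or acid.

**Calibration.** The reference strain will be plated on a twofold concentration series of each herbicide at both pH values. The anticipated conditions are 500 µM saflufenacil (5 mL stock per liter) at pH 3 and 100 µM carfentrazone (1 mL per liter) at pH 6. Support for these is qualitative and confined to one PPO1 and one yeast background. We will therefore adopt whichever pH and dose nearly abolish reference growth at our inoculum.

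**Validity.** Every treatment will have a herbicide-free control identical in pH and DMSO, which is 0.5% or 0.1% for the anticipated conditions. A run will count only if all complemented strains grow on these controls and the empty-vector strain does not.

**Comparison.** Four biological replicates per allele will be scored relative to their own controls. A variant will be classed as less sensitive if it consistently retains more growth than the suppressed reference.

**Compounds that fail calibration.** If the reference persists at both pH values, no allele will be classified for that herbicide, and testing will pass to enzyme or whole-plant assays. This is particularly likely for fomesafen, which can be inactive on yeast at 500 µM despite submicromolar activity against PPO.

**Reporting.** Each classification will state its pH and dose. These doses will not be used to rank the herbicides or predict resistance in the field.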